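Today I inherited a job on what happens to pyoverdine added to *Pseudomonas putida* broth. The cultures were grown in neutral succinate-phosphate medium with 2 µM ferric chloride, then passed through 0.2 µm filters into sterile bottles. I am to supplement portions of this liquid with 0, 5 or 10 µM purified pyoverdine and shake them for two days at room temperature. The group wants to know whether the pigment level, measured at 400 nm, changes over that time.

The combination of ferric chloride and added pyoverdine makes me pause. In a test of induction with living cells, that salt can leave the control iron-starved and producing strongly, so a supplement that delivers iron appears to suppress synthesis. There I would add fresh ferrous sulfate after the pigment.

These bottles hold filtrate, though. No cells remain to sense iron or adjust their production. Whatever pigment they made before filtration is a starting background shared by every portion. Changing the salt would gain me nothing, and an ordinary before-and-after comparison will answer the question.

1. I will pool the filtrate aseptically and divide it among sterile flasks, with three for each dose.
2. I will add the pyoverdine, equalize the volumes with sterile water, and allow the mixtures to equilibrate briefly.
3. I will take starting samples and record their pH and absorbance at 400 nm against fresh medium, using a 1 cm cuvette. Samples above the linear range will be diluted in the same buffer each time.
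4. I will weigh the flasks, shield them from light, and shake them for two days.
5. I will reweigh them, replace evaporated water, and repeat the readings. The pH needs to match because it affects the spectrum. Plating a little liquid will confirm that it stayed sterile.
6. I will divide each absorbance by 0.019 and multiply by any dilution factor to estimate pyoverdine in µM. Final minus initial concentration gives the change in each flask.
7. To follow the supplement itself, I will subtract the zero-dose mean at each time and compare the two differences.

If the changes lie within replicate scatter, I will report no detectable change and state the precision. A decline would suggest breakdown or adsorption. Steady absorbance would not establish that the whole molecule is intact, so I will limit my conclusion to the pigment signal.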